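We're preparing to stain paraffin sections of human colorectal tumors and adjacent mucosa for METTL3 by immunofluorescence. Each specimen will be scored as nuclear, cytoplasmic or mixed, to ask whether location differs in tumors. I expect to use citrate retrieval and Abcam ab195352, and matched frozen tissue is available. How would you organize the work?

Begin with Proteintech 15073-1-AP at 1:100. In cultured cells it reveals cytoplasmic METTL3 that ab195352 leaves almost unstained, despite the Abcam antibody passing knockdown tests and blotting both pools. The same failure is unproven in sections, but you can't count on citrate retrieval to prevent it.

Embed control and METTL3-depleted cell pellets to check that cytoplasmic staining is specific under your processing. If possible, add a Myc-METTL3 pellet for anti-Myc comparison. Blot clean nuclear and cytoplasmic fractions from the frozen tissue. Once these support the staining, score the specimens with 15073-1-AP.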